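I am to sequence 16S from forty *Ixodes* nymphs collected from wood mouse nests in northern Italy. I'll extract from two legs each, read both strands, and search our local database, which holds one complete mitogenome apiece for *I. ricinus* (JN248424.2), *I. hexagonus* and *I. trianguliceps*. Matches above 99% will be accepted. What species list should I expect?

Each name I can get rests on a single record. A search measures resemblance and then repeats the label, so a wrong label spreads to every matching specimen. If the real species is missing, no rival hit exposes it.

Rodent nests could well hold *I. acuminatus*, for which we have no entry. And the 16S region of JN248424.2 is known to match that species perfectly while clustering apart from other *I. ricinus*. So I expect any *I. acuminatus* to be listed as the Lyme vector, while real *I. ricinus* may go unassigned. Raising the cutoff won't help.

Even complete mitogenomes need auditing. I'll list the plausible species, gather several independently identified 16S sequences for each, and sequence vouchers to fill gaps. Then I'll trim everything to my amplicon, build a bootstrapped maximum-likelihood tree, and set aside references that fall outside their species. Names stay provisional until morphology and COI agree.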